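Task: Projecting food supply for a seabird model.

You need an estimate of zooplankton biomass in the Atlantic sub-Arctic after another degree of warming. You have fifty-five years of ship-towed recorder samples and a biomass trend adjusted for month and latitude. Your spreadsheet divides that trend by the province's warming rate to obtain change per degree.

Verify the denominator before projecting. Expect little or no warming at recorder positions in this province, because sampling bias can swallow the entire signal despite your adjustments.

Using one temperature grid, regress temperature on month (categorical), centered latitude and year, once for all provincial cells and months and once for those sampled, binned and weighted like biomass. Compare the year coefficients and their intervals.

If they conflict, withhold the projection, since the biomass trend is not an established response to warming. Dividing by the sampled slope will not rescue it, as the communities sampled may also have changed.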